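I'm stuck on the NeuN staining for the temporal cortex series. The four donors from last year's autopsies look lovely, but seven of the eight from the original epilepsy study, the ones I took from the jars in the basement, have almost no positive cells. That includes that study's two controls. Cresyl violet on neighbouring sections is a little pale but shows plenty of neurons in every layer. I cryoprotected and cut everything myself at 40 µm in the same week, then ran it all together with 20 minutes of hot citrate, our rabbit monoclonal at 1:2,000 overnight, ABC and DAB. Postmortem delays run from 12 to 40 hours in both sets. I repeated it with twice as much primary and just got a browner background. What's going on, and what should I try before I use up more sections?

The likeliest cause is years in formalin combined with your particular antibody. The failed controls point to storage rather than epilepsy, and the cresyl violet shows the neurons are still there. Check your catalogue number: rabbit monoclonal Abcam ab177487 can work after a year in formalin yet fail by five despite citrate retrieval, whereas mouse monoclonal ab104224 can still stain after twenty. This may not hold in every lab, so test it on your tissue. Old formalin also turns acidic, which could explain the pale Nissl and adds damage that retrieval may not reverse.

Check the fixation records and jar pH first, especially for the one donor that worked. Then run a small pilot on two failed donors, including the longest fixed, and one recent one:

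1. Try ab104224 at 1:5,000 for 18 hours at room temperature, with your usual citrate and biotinylated anti-mouse at 1:200. Run your rabbit alongside at 1:2,000, since more antibody only added background.
2. Include a no-primary section, as retrieval can expose endogenous biotin. If it browns despite peroxide quenching, add an avidin/biotin block or use polymer HRP.
3. If both antibodies fail, compare Tris-EDTA at pH 9 (10 mM Tris, 1 mM EDTA) with citrate at pH 6, both for 40 minutes at 90 to 95 °C. Cool the sections in the buffer, and if they crumple or fray, use 80 °C for one to two hours. Incubate in primary for 48 to 72 hours at 4 °C with 0.3% Triton.
4. If staining is specific but faint, add nickel to the DAB or try tyramide amplification. If it is still absent, try HuC/D as an alternative neuronal marker, though it also needs piloting.

Ask whether the original study left paraffin blocks. Tissue embedded soon after autopsy usually keeps its antigens much better than tissue left in jars, so those could be your best material, ideally compared with paraffin sections from the recent donors.

If you need neuron counts, use one antibody throughout and be wary of a partial rescue, because even ab104224 fades somewhat and unstained cells will look like neuronal loss. Check that the ratio of NeuN to Nissl neuron counts in the old controls matches that in the recent donors. If it doesn't, count the whole series on cresyl violet, staining longer or differentiating less for the pale cases.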